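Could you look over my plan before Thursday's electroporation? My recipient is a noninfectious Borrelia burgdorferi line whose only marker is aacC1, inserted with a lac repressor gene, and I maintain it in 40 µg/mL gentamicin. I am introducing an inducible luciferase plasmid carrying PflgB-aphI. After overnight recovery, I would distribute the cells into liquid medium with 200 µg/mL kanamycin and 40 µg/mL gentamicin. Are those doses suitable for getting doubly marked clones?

Yes, use those doses. This marker pair causes trouble when the recipient already carries PflgB-aphI and gentamicin has to eliminate the untransformed cells. That cassette can raise the gentamicin minimum inhibitory concentration about fourfold, so selection in that order needs at least 80 µg/mL.

Your recipient carries only aacC1, and kanamycin is the drug doing the selecting. The protection runs in one direction, and aacC1 does not appreciably increase kanamycin tolerance. Cells that miss the plasmid should therefore be stopped by 200 µg/mL kanamycin. Gentamicin is only there for a marker that all your cells already have, so you gain nothing by increasing it.

On Thursday, electroporate one extra aliquot without DNA, as you would for any transformation. Recover both overnight, distribute them at the same density in your planned medium, and incubate at 34°C in 5% CO2 for the same length of time. Check wells that change color for motile spirochetes. Provided the no-DNA wells stay negative, expand a few candidates and verify the luciferase construct by PCR.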